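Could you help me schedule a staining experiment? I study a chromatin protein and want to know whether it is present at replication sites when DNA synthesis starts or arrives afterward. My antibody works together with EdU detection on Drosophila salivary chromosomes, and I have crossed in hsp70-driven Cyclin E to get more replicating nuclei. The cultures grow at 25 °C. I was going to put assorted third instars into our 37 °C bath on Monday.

Turn the bath down to 35 °C before anything else. At 37 °C, nuclei straggle into replication, probably because they escape a transcriptional shutdown at different rates. Each sample would mix beginners with advanced nuclei, blurring the order of events you want to establish.

1. Collect only larvae that will soon pupate, as ongoing endocycles in younger ones would mask the induced round.
2. Warm them at 35 °C for 30 minutes, then move them to room temperature and start your timer.
3. Run a pilot, dissecting at 60, 70, 80, 90 and 100 minutes beside unwarmed siblings of the same stage. The expected timing rests on qualitative observations of SuUR mutants grown at 18 °C, so yours needs checking.
4. Label for 7–10 minutes with 4 µM EdU in PBS, fix immediately and stain.
5. Compare your protein in the earliest nuclei, which have a few dozen bright EdU sites, with those showing brighter paired stripes. Expect entry to begin near 70 minutes and be essentially complete by 90.

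Exclude nuclei labeled only in thick bands and the chromocenter, which are probably finishing a natural round.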